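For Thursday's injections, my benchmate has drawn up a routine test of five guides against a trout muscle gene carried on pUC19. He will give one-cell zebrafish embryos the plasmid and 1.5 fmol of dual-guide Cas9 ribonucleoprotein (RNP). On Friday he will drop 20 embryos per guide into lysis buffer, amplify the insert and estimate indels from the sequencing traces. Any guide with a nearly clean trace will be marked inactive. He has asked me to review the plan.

Indels form mainly during repair in the nucleus, but PCR samples plasmid from everywhere in the tube. That is probably why lysates of whole zebrafish embryos show so little plasmid editing, even when the guide is active. The shortfall is known from working with the assay, not from a documented comparison. A nearly clean trace from his prep would not justify the label "inactive".

The main correction is to isolate nuclei. He should dechorionate and wash the embryos, homogenize them in 20 μl of ice-cold buffer, and spin at 10,000×g. He should then resuspend the pellet in 200 μl, underlay it with 200 μl of cold 1 M sucrose in PBS, and spin at 5,000×g, doing this cushion step twice. Each spin takes 8 minutes at 4°C. Only then does the pellet go into lysis buffer.

His dose is the one used for genomic targets, and a plasmid test should start at twice that. I recommend that he inject 3 fmol on Thursday, book the cold centrifuge for Friday, and rank the five guides from nuclear DNA.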